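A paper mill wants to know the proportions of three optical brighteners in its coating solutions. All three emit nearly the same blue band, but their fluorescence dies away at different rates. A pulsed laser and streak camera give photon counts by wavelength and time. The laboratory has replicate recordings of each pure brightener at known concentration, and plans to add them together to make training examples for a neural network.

The right input follows from how the counts arise. After the pulse, unit concentration of brightener k gives approximately

P_k(λ,t) = a_k(λ) exp(−t/τ_k),

where a_k contains its brightness and spectrum. An ideal blend with fractions f_k gives M = Σ f_k P_k.

A real blend departs slightly from this sum. Represent the departure by a factor g(λ), so that we observe g(λ)M. Dividing the whole matrix by one number leaves the shape of g intact. Because the spectra barely differ, even a slight tilt can resemble a large change in composition to a network that has learned those differences.

Now divide each channel by its own initial height:

X(λ,t) = Σ f_k a_k(λ) exp(−t/τ_k) / Σ f_k a_k(λ).

The factor g cancels, while the fractions survive in the weights of the decays. This gives the procedure.

1. Record references in the blend's solvent, since changes in individual brightness or lifetime do not cancel.
2. Subtract background and crop each decay from its peak.
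3. Divide each reference by its concentration, at matched exposure, preserving relative brightness.
4. Form M across all compositions, combining different replicates. Normalizing before summing would erase a_k and make the labels wrong.
5. Remove dim channels, where division amplifies noise. Fix one mask where fitted lifetimes begin scattering widely between replicates.
6. For each matrix, fit a smooth polynomial A(λ) through the channel maxima and compute X = M/A. Every decay should start near 1.
7. Flatten X for the network, preparing synthetic and measured blends identically.

Synthetic validation contains no g, so it cannot expose the bias. The factor is also a simplification, and experimental support is narrow. Compare both normalizations on real blends of known composition, looking especially for a brightener that is present but reported near zero.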